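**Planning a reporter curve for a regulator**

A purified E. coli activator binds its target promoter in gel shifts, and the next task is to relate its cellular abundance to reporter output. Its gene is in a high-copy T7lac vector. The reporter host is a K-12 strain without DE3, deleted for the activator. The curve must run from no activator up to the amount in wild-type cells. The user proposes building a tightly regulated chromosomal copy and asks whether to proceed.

A quick curve from the existing plasmid could lie entirely above the range you want, because even uninduced cells may exceed the native amount. Recloning can be wasted effort when modest overexpression is acceptable. In that case, first try low-micromolar IPTG and an immunoblot, since high-copy T7lac vectors can be tunable without T7 polymerase. Your curve, however, runs from zero to native abundance, so build the chromosomal construct as proposed. Confirm its off state and range by blotting beside wild-type and deletion cells with an antibody against the activator.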